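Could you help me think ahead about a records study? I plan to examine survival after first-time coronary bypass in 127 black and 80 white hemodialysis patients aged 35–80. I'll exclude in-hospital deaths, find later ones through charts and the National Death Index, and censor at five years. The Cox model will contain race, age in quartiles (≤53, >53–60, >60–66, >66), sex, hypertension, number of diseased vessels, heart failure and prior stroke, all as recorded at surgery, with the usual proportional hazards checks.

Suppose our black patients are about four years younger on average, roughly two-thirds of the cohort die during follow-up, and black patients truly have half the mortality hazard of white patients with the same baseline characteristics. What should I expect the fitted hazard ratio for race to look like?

The age imbalance deserves a look, because quartiles leave some age difference unadjusted within each band. At roughly 3–5% extra mortality per year, being four years younger would lower the hazard by about 10–20% with no adjustment at all. Quartiles should remove most of that. Even a full year left over would only move 0.50 to about 0.48.

Excluding in-hospital deaths could also matter if it removed many more frail patients from one group. Those deaths are probably around a tenth of operations, so the imbalance would have to be severe to disturb a twofold effect. It mainly means that your result describes hospital survivors, with follow-up best counted from discharge.

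Sampling error will outweigh both. About 138 deaths can support your ten or so coefficients and should give a standard error of roughly 0.18 for the log hazard ratio.

You should expect a fitted hazard ratio near 0.5 for black versus white patients, with a 95% confidence interval of roughly 0.35–0.72. Your particular estimate could easily be 0.4 or 0.6, but its interval will very probably exclude 1.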